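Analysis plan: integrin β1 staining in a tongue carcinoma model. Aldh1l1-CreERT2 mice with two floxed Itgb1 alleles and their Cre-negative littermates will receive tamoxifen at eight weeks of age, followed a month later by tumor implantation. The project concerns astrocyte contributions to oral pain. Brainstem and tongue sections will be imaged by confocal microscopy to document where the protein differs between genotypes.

We predict reduced integrin β1 in Cre-positive tongue nerves. Despite this driver's astrocyte reputation, Schwann cells in tumor-bearing tongue express Aldh1l1, so nerves will not serve as unrecombined controls. We will verify Aldh1l1 and S100 overlap locally, outline glia using S100 so that depleted bundles are included, and compare background-subtracted intensity between genotypes using one mean per mouse. No effect size is assumed, because prior support concerns a single floxed protein. Unchanged staining will prompt checks of brain induction and nerve recombination. Pain differences will not be attributed solely to astrocytes.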